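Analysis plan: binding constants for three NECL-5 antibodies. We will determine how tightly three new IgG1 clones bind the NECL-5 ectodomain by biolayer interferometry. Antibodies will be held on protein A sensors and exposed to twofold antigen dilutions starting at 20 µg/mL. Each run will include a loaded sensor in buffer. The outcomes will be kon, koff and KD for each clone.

Plateaus alone will not establish equilibrium, since antigen accelerates the release of some captured antibodies and a buffer reference then undercorrects. Before fitting, each clone will undergo two-hour exposures, at matched loading, to 20 µg/mL NECL-5, an irrelevant protein and buffer. An irrelevant antibody will also receive NECL-5. A raw decline steeper than the reference, unique to the matching pair, will mark that clone as affected, and crossing below the reference will confirm release. Passing clones will retain capture and buffer subtraction. Affected clones will be coupled covalently and fitted once we confirm the decline is gone.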